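Dear student,

A pull-down is meant to tell you whether two proteins associate: you catch one and see whether the other comes along. A piece of the protein Alix, though, holds its partner Gag by two contacts. Mutate one away and Gag still comes along, so the mutation seems gentler than it is.

Gene editors meet this with COSMC, a helper for an enzyme that builds a cell-surface sugar chain. Cells without it can keep a trace of staining for the chain, probably owing to a second helper. To be rid of the chain, one deletes the enzyme itself. Both examples show a result outlasting the removal of one of its supports.

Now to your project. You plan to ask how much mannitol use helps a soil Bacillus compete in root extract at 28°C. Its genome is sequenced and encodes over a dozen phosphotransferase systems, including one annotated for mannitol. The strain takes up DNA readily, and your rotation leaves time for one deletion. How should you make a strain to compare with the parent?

The mannitol transporter is the inviting target, but it may be just one of two contacts, or one of two helpers. If another system admits mannitol, your mutant will keep feeding and you will undervalue the pathway. I can only suspect this in your Bacillus. In E. coli, however, growth on L-sorbose can survive deletion of the transporter genes sorAM, probably through such overlap, while deletion of the reductase gene sorE ends it.

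Choose the first pathway-specific enzyme after uptake that has no likely substitute in your genome. Mannitol-1-phosphate dehydrogenase is the candidate. Delete it in frame, and watch washed cells on mannitol alone for 72 hours, with parent and no-carbon controls.

This choice has a cost that my examples don't reveal: the mutant may be harmed by mannitol, plausibly through trapped sugar phosphate. Measure that separately in broth with and without mannitol, look for a concentration that benefits the parent without hurting the mutant, and run your competitions both with and without it.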